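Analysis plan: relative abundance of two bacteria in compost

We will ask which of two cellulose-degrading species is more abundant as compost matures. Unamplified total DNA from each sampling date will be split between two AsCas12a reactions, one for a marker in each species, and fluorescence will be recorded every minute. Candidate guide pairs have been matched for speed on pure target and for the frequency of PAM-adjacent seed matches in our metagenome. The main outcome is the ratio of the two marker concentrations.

Raw reaction speeds will not be compared as abundances. Community DNA can delay one guide severalfold more than another despite matched decoy frequencies, making an equally common species appear rarer.

Guide selection will therefore begin with the seed, defined as the guide's first eight spacer bases from the PAM. For both markers, we will seek at least five purines and then the lowest GC content, since these seeds tend to lose the least speed. Pyrimidine-rich seeds, particularly those rich in uracil, tend to lose the most and will be avoided.

Each finalist will be assayed in triplicate on a known amount of target, both in buffer and in marker-free compost DNA at the assay concentration. Half-times to plateau will be taken after subtracting no-target controls. We will report r, the compost half-time divided by the buffer half-time, and favor low values.

Marker concentrations will then be read from separate standard curves for each guide in that background before forming the ratio. We will not predict corrections from composition, because its support is limited to a small guide set in synthetic random DNA.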